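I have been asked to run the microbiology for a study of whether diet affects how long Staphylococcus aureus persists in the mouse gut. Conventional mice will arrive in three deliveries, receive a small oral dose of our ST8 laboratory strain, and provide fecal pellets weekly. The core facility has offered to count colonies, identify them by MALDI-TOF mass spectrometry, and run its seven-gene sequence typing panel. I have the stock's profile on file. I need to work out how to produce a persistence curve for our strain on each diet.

Different strains can share both a species identification and all seven multilocus sequence typing (MLST) alleles. Purchased mice sometimes bring their own S. aureus, including ST8. If that resident keeps our strain out, I could plot weeks of perfect persistence for an inoculum that never established. Sampling more often would only repeat the mistake, so I need finer typing and a baseline.

1. I will culture nasal swabs and feces from all three deliveries before dosing and freeze any isolates. A clean first delivery cannot vouch for the others.

2. I will exclude cages with carriers, or house and analyze them apart. Since screening can miss carriage, each delivery will also supply sham-dosed mice in their own cages.

3. Most importantly, I will sequence the variable spa repeat region from recovered colonies, the stock, and any residents. A different type points to another strain. A match supports ours, but if residents share it or a baseline is missing, I need whole-genome comparison or a validated strain-specific marker.

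4. I will pick colonies at random. The chance that n picks miss a strain at frequency f is (1 − f)^n, so 14 per sample will catch a 20% minority about 95% of the time. Selective plates could find rarer cells, provided I verify that residents cannot grow on them.

5. For each week, I will plot the proportion of mice with confirmed inoculum. Its burden will be total colony-forming units multiplied by the fraction of typed colonies that match.

Before trusting the curves, I will check that shams stay negative and that the assay separates stock from residents. Mismatches clustered by cage or delivery would suggest prior carriage, and failure there would not show that the dose fails in noncarriers.

The evidence for same-type residents is incidental and comes from one facility, with exclusion inferred. These steps are reasoned precautions, and my arrival cultures will help show whether our mice are affected.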